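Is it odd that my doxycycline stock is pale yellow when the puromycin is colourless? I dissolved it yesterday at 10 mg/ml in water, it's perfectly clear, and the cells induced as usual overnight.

No, that's normal. Doxycycline is a yellow compound, so a 10 mg/ml solution should be clear and yellow, whereas puromycin is colourless. Your usual overnight induction confirms that the stock is working, so carry on using it.

Filter sterilise it if you haven't already, and freeze small aliquots at −20 °C, protected from light, where they will keep for months. A working aliquot is fine in the fridge for about a week. Replace it if it turns brown or cloudy, or if induction starts to weaken. For longer experiments, add fresh doxycycline with a medium change about every 48 hours, since it gradually loses activity at 37 °C.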